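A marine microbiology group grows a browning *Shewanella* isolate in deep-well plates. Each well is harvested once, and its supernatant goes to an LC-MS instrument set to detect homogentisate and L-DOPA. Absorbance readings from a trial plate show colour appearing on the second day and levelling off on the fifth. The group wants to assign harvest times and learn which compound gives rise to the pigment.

Let H be free homogentisate, supplied at rate p(t) and oxidized with rate constant k. Let Q be its oxidized intermediates, which become pigment M with rate constant c. A plausible simple model is:

dH/dt = p(t) − kH

dQ/dt = kH − cQ

dM/dt = cQ

The spectrometer measures H, whereas colour mainly follows M. When supply fades, H decays as exp(−kt), but M keeps rising as long as Q remains. If oxidation is fast and polymerization is slow, even an actively darkening well holds little H. Well before any colour appears, little has been released. The useful window therefore lies around the first tint, and it may close within half a day.

Harvest wells at first colour, and harvest others on either side at intervals of 12 h or less. Remove cells, add 100 µL of glacial acetic acid per mL, spin again, and freeze at −20°C. In negative-ion mode, follow m/z 167 for homogentisate and 196 for L-DOPA against standards.

The mechanism is probable rather than proven, and the timing comes from *Aeromonas*, so let this series locate your isolate's peak.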